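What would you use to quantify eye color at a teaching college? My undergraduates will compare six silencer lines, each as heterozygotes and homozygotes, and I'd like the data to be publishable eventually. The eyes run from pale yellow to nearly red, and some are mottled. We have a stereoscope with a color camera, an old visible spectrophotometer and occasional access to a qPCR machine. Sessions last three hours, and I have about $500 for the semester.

I'd extract the red pigment and read it at 480 nm on your spectrophotometer, photographing the eyes first. Extraction is cheap, publishable and averages over mottling, while photographs preserve the pattern.

1. Raise uncrowded cultures at 25 °C and collect one sex at a fixed age, such as four days. Include white-eyed flies for background and both genotypes of a silencer-free reporter at each landing site, since two copies can give well over twice the pigment and so mask silencing.

2. Photograph about ten eyes per genotype with diffuse light and fixed exposure and white balance. Freeze the flies in the dark until class.

3. Remove 20 heads per tube with a razor blade. Aim for four or five tubes per genotype from independent vials, coded so students work blind.

4. Grind in 200 µL of 30% ethanol acidified to pH 2 with HCl, bring to 1 mL, and extract for 24 hours in the dark at room temperature. Grinding fits one session, but someone must return the next day.

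5. Spin for five minutes at top speed in a microcentrifuge, borrowed if necessary, and read the clear supernatant in semi-micro cuvettes.

6. Subtract background and divide each line's heterozygote to homozygote ratio by its control's. Scores clearly above one indicate pairing-sensitive silencing. Test the line by zygosity interaction on log values, treating vials as replicates. For random insertions without a same-site control, report the pigment values without this score.

Pilot your palest and darkest genotypes first, with a dilution series to check linearity. Aim for absorbances of about 0.05 to 0.8, adding heads for pale lines and reporting absorbance per head. Pestles, tubes, cuvettes and reagents should cost roughly $200 to $300.

If the yellow eyes stay near background, or everything must fit one session, measure the photographs in the free program Fiji, excluding glare. It is also better for scoring the pigmented fraction of mottled eyes. Save qPCR for confirming transgene copy number.

Have each group process a complete replicate set, so that differences between students don't masquerade as differences between lines.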